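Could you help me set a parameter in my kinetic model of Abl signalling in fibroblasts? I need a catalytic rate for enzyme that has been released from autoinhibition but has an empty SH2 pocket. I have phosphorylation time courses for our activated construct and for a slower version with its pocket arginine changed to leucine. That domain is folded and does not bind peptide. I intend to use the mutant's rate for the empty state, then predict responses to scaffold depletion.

Your slower time course reflects everything the leucine does, which may include disturbing the SH2 surface that stimulates the kinase despite normal folding. Equating mutant with empty enzyme could therefore exaggerate the predicted scaffold dependence. Begin with matched ¹H-¹⁵N HSQC spectra of the unliganded wild-type and leucine domains, and trace the peak differences onto active Abl. Should they stay around the pocket, use the rate provisionally. Should they extend into the interdomain contact, estimate the parameter from purified enzyme with an unmutated SH2 domain, assayed with and without ligand.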